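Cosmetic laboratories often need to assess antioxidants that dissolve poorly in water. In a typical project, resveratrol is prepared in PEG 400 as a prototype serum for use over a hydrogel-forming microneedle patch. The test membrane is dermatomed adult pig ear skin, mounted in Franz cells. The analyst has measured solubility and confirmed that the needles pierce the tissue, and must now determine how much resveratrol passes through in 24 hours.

The patch must be held mechanically while its backing remains accessible to the serum. Attach the skin below a 0.5 mm steel spacer ring, support it on dental wax, and press the patch into the centre for 30 seconds. Bridge the ring with a rigid steel grid, seat the donor chamber on the grid, and clamp the assembly to the receiver. Finally, cover the grid with about 1 mL of serum and seal the chamber. The grid prevents lifting, while the spacer accommodates expansion.

A porous weight appears simpler but holds unreliably. Since the vehicle causes almost no swelling, the polymer becomes permeable only by absorbing moisture from tissue. Early withdrawal leaves it dry and produces a blank replicate that is easily mistaken for poor permeation.

The arrangement has had little validation, and ear skin may behave differently from neonatal skin. Check the spacer in a preliminary run, looking for hydrated needles that remain lodged and a full set of methylene blue punctures. Include serum-only controls to account for passage through the surrounding skin.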